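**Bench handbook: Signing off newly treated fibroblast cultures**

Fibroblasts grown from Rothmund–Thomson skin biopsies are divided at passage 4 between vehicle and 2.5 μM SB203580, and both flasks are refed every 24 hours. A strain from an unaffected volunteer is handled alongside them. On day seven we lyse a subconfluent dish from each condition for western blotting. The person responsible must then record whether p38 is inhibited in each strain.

Base the sign-off on loss of the upper band on a total MK2 blot.

1. Run each pair side by side, resolving 45–50 kDa, because phosphorylation by p38 slightly slows MK2.
2. Require a vehicle doublet, since otherwise there is no activation to lose.
3. Record inhibition when only the lower band survives treatment. If both survive, check drug and dosing.
4. Do not fail cultures or add drug over unchanged phospho-HSP27 (Ser82). Other kinases may sustain it in patient cells even when it falls in the volunteer's. This is thinly documented, so check every strain.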